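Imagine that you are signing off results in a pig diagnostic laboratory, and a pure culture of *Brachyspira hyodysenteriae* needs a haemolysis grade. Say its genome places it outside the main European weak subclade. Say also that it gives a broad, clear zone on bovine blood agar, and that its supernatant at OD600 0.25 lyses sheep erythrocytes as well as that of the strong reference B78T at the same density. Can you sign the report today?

You can. Think about when a denser culture earns its keep. An isolate that looks weak on the plate and at OD600 0.25 can turn out level with B78T at 0.55, which is why we retest before calling anything weak.

Now look at our isolate. Its zone is strong, and its supernatant already matches the reference at the lower density. There is no weak call here for another harvest to overturn, wherever the isolate sits on the tree. Write down the assay conditions, grade it strongly haemolytic and sign the report.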